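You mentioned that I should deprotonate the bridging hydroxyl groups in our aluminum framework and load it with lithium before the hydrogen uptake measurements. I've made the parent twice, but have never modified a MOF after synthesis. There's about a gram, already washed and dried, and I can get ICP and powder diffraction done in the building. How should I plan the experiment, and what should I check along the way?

I'd start with a mild lithium alkoxide treatment on 100 to 150 mg portions, since excess base can destroy aluminum frameworks. Keep 200 mg untouched, and record its powder pattern, IR spectrum and nitrogen isotherm as your baseline.

Activate the parent as usual and calculate its hydroxyl content from the formula. Under nitrogen or argon, treat separate portions with 0.25, 0.5 and 1 equivalent of lithium tert-butoxide per hydroxyl in about 10 mL of dry THF. Add the base slowly and agitate gently for a day at room temperature. Run a THF-only control too, because solvent treatment alone can change uptake.

Wash with dry THF four or five times, including an overnight soak. Evacuate at room temperature, then heat gradually within the parent's stable range, as lithium holds solvent tightly. Keep the products away from air.

Check that the powder pattern survives, then get the Li/Al ratio by ICP on fully digested samples. ICP also counts trapped salts, so look for a weaker bridging OH stretch and largely retained surface area. Aluminum in the washings signals framework attack.

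If loading is poor, repeat the treatment before increasing the concentration. If crystallinity suffers, use less base and start at 0 °C.

Measure hydrogen at 77 and 87 K against the control, using degassed masses. Stronger binding should show most clearly at low pressure, and the highest loading may not perform best.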